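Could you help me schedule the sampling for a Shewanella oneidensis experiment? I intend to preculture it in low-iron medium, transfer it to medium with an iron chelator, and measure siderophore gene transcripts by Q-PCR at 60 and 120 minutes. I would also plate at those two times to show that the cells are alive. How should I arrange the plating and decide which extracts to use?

Plate every 30 minutes through 180 minutes. Some Haemophilus influenzae strains, seeded in low heme and starved of iron and heme, give erratic RNA yields even at peak counts, before a sometimes modest decline. That is only a risk for Shewanella, and their remedy, 2 μg/ml seed heme, may not transfer. If counts fall, check both earlier harvests across three cultures for yield, spike-in recovery and normalized induction against replete controls. Fix uneven recovery first. Use the extracts if RNA is consistent and regulation clear. Otherwise, try a richer preculture or shorter starvation.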